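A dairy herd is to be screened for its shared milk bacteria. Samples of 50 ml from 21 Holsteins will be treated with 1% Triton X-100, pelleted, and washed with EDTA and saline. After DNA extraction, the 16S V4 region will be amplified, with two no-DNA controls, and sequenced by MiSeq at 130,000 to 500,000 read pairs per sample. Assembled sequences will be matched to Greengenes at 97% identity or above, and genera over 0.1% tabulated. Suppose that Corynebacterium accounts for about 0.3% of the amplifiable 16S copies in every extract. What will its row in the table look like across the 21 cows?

Amplicon sequencing draws reads from a pool of amplified 16S copies, so a genus's expected count is roughly its share of that pool multiplied by the number of reads. Could the shallower libraries miss a genus as scarce as this one and make it look patchy across the herd? At 0.3%, a library of 130,000 read pairs should hold about 390 Corynebacterium sequences, and one of 500,000 about 1,500. Random sampling error on 390 is about 20 reads, or 5% of the count, while the 0.1% cutoff lies far below, at 130 reads. Even if assembly and filtering discarded half the data, roughly 195 reads would remain against a cutoff of 65. Depth would matter for a genus near the cutoff or represented by a handful of reads, but it cannot plausibly hide this one.

The Corynebacterium row will therefore be filled for all 21 cows, with values close to 0.3%, a little scatter from PCR and sampling, and no trend with library size. It will appear as a genus shared by the whole herd.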